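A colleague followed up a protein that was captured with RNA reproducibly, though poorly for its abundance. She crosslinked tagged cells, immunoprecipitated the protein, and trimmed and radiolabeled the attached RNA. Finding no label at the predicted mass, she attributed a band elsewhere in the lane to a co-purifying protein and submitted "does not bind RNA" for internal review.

Copies of one protein need not bind or migrate alike, so a rare form may carry all the label. She should overlay the autoradiograph with a long tag exposure of the same membrane. For each match dependent on UV and the tag, she should divide background-subtracted radioactivity by that species' unsaturated tag signal.

Presence without UV doesn't prove a form existed in cells. Reporting a subpopulation requires excluding cleavage after lysis, especially for smaller species, using lysate incubation and protease inhibitors. Her blank main band remains inconclusive, because bound RNA can label poorly.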